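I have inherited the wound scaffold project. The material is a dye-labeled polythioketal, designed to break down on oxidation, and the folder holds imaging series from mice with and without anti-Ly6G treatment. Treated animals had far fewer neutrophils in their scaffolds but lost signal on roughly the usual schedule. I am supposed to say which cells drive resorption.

Fewer neutrophils could still mean plenty of oxidant, so I cannot credit another cell type yet. I need to take away the function, using gp91phox-deficient mice and matched controls. I also need irradiated, stem-cell-transplanted hosts, with scaffolds sampled before and as resorption starts. Persistence without the burst, plus resorption on neutrophil return, would implicate functional neutrophils without excluding macrophages. This reasoning comes from limited work on hyaluronic acid, so those experiments must show whether it carries over to our polymer. For now, I will record the neutrophil role as unresolved.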